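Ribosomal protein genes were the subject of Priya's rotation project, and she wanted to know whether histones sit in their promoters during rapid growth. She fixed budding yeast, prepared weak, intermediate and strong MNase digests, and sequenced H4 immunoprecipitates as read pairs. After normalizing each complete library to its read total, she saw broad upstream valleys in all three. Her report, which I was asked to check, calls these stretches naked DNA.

These libraries arise as MNase trims stable nucleosomes to roughly 150 bp while cutting within fragile ones, even in the weak digest. The resulting small fragments contribute so little to a complete library that occupied promoters still appear as valleys. Priya needs to replot the weak digest using only inserts below 140 bp, normalized to the number of those inserts. If a peak emerges within a valley and diminishes in the similarly processed intermediate and strong digests, it points to a fragile nucleosome, and her description should change.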